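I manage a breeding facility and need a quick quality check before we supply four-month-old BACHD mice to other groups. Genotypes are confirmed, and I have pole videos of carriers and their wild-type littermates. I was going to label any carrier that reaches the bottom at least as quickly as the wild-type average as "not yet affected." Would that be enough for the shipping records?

That label could land on your impaired animals. From about 2 to 12 months, BACHD mice can descend faster than wild-types despite rotarod deficits, possibly because they slide or brake poorly.

Rescore your videos for slides and falls alongside time, and confirm motor status with the rotarod or beam slip counts. Treat a quick, poorly controlled descent as a possible deficit. Laboratories differ on the direction of the timing effect, so check it against age-matched littermates on your own pole, and do so afresh for any other line or age you supply.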